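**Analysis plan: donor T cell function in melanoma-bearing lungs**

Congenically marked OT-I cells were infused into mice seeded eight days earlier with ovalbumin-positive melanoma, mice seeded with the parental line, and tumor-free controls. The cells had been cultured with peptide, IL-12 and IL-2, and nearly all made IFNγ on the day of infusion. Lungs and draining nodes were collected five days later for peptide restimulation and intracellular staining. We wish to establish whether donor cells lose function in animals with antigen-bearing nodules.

Reduced IFNγ will be interpreted as loss of function. That reading can be wrong when donor cells start out naive, because established lung nodules may activate them without ever turning them into effectors, even in uninvaded nodes. Here the cells were primed in culture and already made IFNγ at infusion. Failed initial differentiation cannot explain a decline, so no series of transfer dates is required.

1. Gate on live, congenically marked CD8 cells, and set the cytokine gate using unstimulated aliquots.
2. Calculate the IFNγ-positive percentage and total donor recovery for each mouse, treating lung as the primary tissue.
3. Compare the ovalbumin and parental groups with Welch's t test, reporting the difference and its 95% confidence interval.
4. Use tumor-free recipients to show how much function changes after transfer alone.

A selective decline with ovalbumin-positive tumors will support antigen-dependent loss of function in the recovered population. Results in such models differ among research groups, so we will check the finding in an independent cohort and retest each culture before infusion.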